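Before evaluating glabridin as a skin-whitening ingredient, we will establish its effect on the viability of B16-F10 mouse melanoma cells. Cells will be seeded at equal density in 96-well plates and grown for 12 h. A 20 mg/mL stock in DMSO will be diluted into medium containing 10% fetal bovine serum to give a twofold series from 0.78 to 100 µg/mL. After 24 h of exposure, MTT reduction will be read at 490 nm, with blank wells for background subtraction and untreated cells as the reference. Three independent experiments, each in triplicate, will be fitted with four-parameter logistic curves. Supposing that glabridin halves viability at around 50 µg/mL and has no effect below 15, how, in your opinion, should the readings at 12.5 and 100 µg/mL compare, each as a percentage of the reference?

Consider what a B16-F10 cell goes through. After twelve hours it has attached and is resuming growth. It then meets either about 39 µM glabridin at 12.5 µg/mL or about 310 µM at 100 µg/mL. Serum binds some of this lipophilic compound, but that buffering is already reflected in your assumed potency. At the lower dose the cell carries on dividing. At the higher dose it is likely to become stressed, stop growing and lose reducing capacity well before MTT arrives.

The cell also meets DMSO, which your untreated reference lacks. The concentrations are about 0.06% and 0.5%, respectively. The first is negligible, and the second usually costs little over 24 hours, roughly ten percent at most. Solvent would have to remove a large share of the signal to explain the expected fall, which is unlikely. A 0.5% DMSO control would settle its small contribution.

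During the MTT incubation, surviving cells make formazan, but a phenolic compound could also reduce some dye directly, and cellular melanin absorbs at 490 nm. Either would have to supply tens of percent of the reference signal to obscure the comparison. Glabridin lacks the strongly reducing catechol group of the worst offenders, and these briefly cultured cells should contribute little pigment relative to formazan. Both effects are more likely to lift the bottom of the curve slightly, especially if the treatment medium is removed first.

I would expect about 95–100% of the reference at 12.5 µg/mL and roughly 10–20%, possibly less, at 100 µg/mL. Going from essentially no effect at 15 to half at 50 implies a Hill slope of roughly 2.5 or more, which gives about 15% or less at 100 if the lower plateau is near zero. The exact value depends on that plateau, but the top dose should read several times lower than 12.5 µg/mL.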